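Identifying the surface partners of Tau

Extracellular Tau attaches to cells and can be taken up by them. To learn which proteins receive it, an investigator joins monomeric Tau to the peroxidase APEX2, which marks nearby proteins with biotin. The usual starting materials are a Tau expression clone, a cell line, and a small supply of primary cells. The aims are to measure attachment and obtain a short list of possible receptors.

A binding signal describes the whole fusion protein, whose behavior may differ from that of the ligand alone. Because Tau's basic repeats bind heparan sulfate, its distant N-terminus seems a harmless attachment site. Yet APEX2, about 27 kDa, can eliminate surface binding when placed there, apparently by masking a membrane-binding region. The resulting flat curve is easily misread as the absence of a receptor. Neither a flexible linker nor a higher dose is a dependable remedy.

Begin by reviewing the known binding roles of both ends of the ligand. For Tau, make the C-terminal fusion the default, but purify both orientations and the free enzyme. Titrate all three at equal molarity on a convenient cell line, using doses above and below 200 nM. Incubate for 30 minutes at 4 °C in serum-free medium, then wash cold.

Immunoblot the retained protein alongside the inputs. If peroxidase activity is the readout, divide by each preparation's specific activity so that weak catalysis is not confused with weak binding. At every dose, calculate:

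Net binding = fusion signal − free enzyme signal.

Select the orientation whose net binding increases with dose. A single flat curve suggests tag interference. Two flat curves call for a test of untagged Tau before any conclusion about the cells.

Next, label with the validated fusion, biotin-phenol, and peroxide, and identify proteins enriched over the free enzyme control. Confirm candidates by co-immunoprecipitation with enzyme-free Tau, binding to purified ectodomains, and knockdown followed by an uptake assay. Check heparan sulfate dependence in the cells of interest, since heparin's effect on uptake varies among cell types.

Evidence for the orientation effect is limited to APEX2 on full-length monomer in one cell line, and masking is inferred. Small tags, other linkers, and fibrils need their own comparison, and another ligand may favor the opposite end.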